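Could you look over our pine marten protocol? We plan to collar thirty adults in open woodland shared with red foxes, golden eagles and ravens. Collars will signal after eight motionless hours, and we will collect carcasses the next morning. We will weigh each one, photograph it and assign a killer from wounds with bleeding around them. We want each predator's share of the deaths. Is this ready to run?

Not quite. Your evidence lies in tissue that will be available as food for hours before you arrive. Whenever a later process removes the traces of an earlier one, the cases most affected drop out of the count. Here, birds could eat the talon wounds, leaving eagles with too small a share.

In Arctic foxes, feathers can remain in the mouth after the wounds are gone, probably because the fox bites its attacker. I suspect that martens could retain them too, but check this against any deaths with clear tracks or camera images.

Before moving the head, record whether the jaws are closed, then open them and search back to the throat. Photograph feathers in place, store them dry and have them identified. Eagle feathers inside, with nothing suggesting another killer, make a probable eagle kill. An empty mouth excludes nothing. Then skin the neck and shoulders to look for punctures that bled, even if the skull is whole. Feeding eagles can sever ribs, so look for tooth marks before blaming a fox.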